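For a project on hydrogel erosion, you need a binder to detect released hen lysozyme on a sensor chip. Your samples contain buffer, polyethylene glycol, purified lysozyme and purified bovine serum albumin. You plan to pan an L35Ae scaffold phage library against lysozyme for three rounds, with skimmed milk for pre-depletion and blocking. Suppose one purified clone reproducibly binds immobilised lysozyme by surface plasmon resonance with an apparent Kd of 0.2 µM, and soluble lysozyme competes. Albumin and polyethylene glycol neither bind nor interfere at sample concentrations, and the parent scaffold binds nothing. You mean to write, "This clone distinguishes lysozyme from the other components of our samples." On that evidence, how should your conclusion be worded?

The lysozyme your clone met during panning and on the chip was attached to a surface, whereas the lysozyme in your samples will be free. That difference could matter, because selection can favour a partly unfolded protein or a feature created by immobilisation. Competition by soluble lysozyme answers it, and also makes binding to the chip matrix an implausible explanation. The inactive parent scaffold further ties the activity to the selected sequence.

Lysozyme is strongly positive near neutral pH, so some of the attraction could be electrostatic, both on the chip and in solution. Your controls would not exclude binding to another basic protein. However, your samples contain no such protein, and your sentence makes no claim about the mechanism of recognition.

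Milk was present during selection and contains alpha-lactalbumin, a structural relative of lysozyme. Pre-depletion should have worked against clones that recognise it, and any remaining cross-reactivity has nothing to act on in your samples. The components that are present, albumin and polyethylene glycol, were tested at the relevant concentrations for both binding and interference, while buffer provides the measurement baseline. That covers the whole mixture.

The apparent Kd could be influenced by surface density or rebinding. Its exact value bears on the sensitivity of the eventual sensor, but you are not claiming a detection limit, and a revised affinity would leave the observed discrimination intact.

Keep the wording you proposed: "This clone distinguishes lysozyme from the other components of our samples." You can state that with high confidence, because it claims just what you tested.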